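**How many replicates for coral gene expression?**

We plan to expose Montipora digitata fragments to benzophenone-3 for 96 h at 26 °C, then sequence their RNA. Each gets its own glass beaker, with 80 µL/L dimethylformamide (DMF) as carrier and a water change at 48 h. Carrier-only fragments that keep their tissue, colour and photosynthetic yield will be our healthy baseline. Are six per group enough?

**Best answer**

Before counting fragments, consider how that baseline qualifies as healthy: it merely fails to show certain kinds of damage. When a sign needs further events beyond the one you care about, real cases that stop short get scored as negative. A bacterial virus, for instance, can multiply without making a clear spot on a plate of bacteria, because the spot also takes repeated rounds of spread through agar.

Likewise, your checks register stress only if it goes on to injure tissue or the coral's algae. A disturbed baseline could pass, and genes already switched on by the carrier could seem unresponsive to benzophenone-3. Extra replicates wouldn't fix that.

In this species, DMF can cause ejection of mesenterial filaments, the digestive threads, below the customary 100 µL/L limit. Survival, tissue, colour and yield show no detectable effect even at fifteen times that limit. The reason is unknown, and the evidence comes from one clone.

So drop the carrier. Stir excess compound in seawater, in glass, for at least 48 h at 26 °C. Let it settle for an hour, pipette off the central 80%, dilute, and measure the actual concentrations. Then choose your replicate number from the variance in a pilot dosed that way.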